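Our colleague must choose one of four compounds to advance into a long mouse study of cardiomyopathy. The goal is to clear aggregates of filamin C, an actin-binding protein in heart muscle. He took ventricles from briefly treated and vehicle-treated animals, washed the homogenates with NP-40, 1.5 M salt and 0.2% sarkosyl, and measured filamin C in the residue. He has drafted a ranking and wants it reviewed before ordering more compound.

The natural choice is whichever compound leaves the faintest band. However, this residue probably includes abundant filamin C bound normally to actin. A compound that dislodges it could rank first while worsening aggregation.

Hold the order and rebuild the ranking from harsher pellets. Keep everything at 0–4 °C in 50 mM HEPES, pH 7.5. Extract 10% homogenate twice in 0.5% Triton X-100, pelleting for 20 minutes at 20,000 × g. Later spins take 45 minutes at 130,000 × g. Give two washes in 1.6 M sucrose with 0.5% Triton, then 16 hours in 1 M NaCl containing 40 units/mL DNase I, 20 mM magnesium chloride and 30 mM calcium chloride. Spin, rinse without enzyme, wash twice with 0.5% sarkosyl, and dissolve in 8 M urea with 1% SDS.

Evidence for this approach is limited and comes from brain, so first tune it on heart until actin disappears and a known aggregate remains. That check makes the ranking interpretable. Favour compounds that reduce filamin C in this fraction, and examine totals and mild pellets for loss of functional protein.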